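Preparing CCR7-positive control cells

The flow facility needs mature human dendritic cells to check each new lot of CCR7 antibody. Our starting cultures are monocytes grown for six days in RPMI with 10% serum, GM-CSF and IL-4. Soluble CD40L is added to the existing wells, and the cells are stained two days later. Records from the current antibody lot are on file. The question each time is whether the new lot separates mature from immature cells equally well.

Surface CCR7 reflects both the maturation stimulus and the cytokines present while it acts. When the stimulus is TNF-α alone, residual IL-4 suppresses CCR7 and must be thoroughly washed out beforehand. These cultures receive CD40L, under which IL-4 makes little or no difference to CCR7. Direct addition is therefore appropriate, and no washout is needed.

1. Inspect the cultures on day six. Use healthy wells only, because dying cells bind antibody nonspecifically and blur the comparison.
2. Add soluble CD40L to half the wells at the working concentration established for the current stock. Preparations differ in potency, so do not borrow a dose from another product.
3. Leave the other wells unstimulated. They provide an immature reference from the same donor.
4. Incubate for 48 hours, then collect floating and loosely attached cells. Mature cells detach readily, so discarding the medium would lose many of them.
5. Pool the wells within each condition and divide the cells equally among tubes. Both antibody lots must see the same cells, or donor differences could pass for lot differences.
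6. Block Fc receptors and stain with the old or new lot at matched concentration, time and temperature, since each affects the signal. Include a viability dye, and use CD83 and CD25 as independent evidence of maturation.
7. Prepare a tube containing everything except the CCR7 antibody. It shows where to place the positive gate.
8. Acquire all tubes in one session with unchanged settings, gating on live single cells. This keeps instrument drift out of the result.
9. Compare the separation of mature from immature cells for the two lots, and accept the new one if it meets the facility's usual tolerance. If both stain poorly, check the cells and the CD40L stock before rejecting either.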